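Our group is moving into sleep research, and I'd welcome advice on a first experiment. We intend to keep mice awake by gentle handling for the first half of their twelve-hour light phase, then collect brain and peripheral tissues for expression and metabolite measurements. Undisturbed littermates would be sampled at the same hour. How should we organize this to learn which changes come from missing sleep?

Your measurements will come from animals that spend six hours moving about, being handled and perhaps eating, while their littermates mostly sleep. A two-group comparison folds all of that together.

Even with full hoppers, deprived mice can end up about 5% under their normal weight for that hour, eating little extra until later. This is known from one lab's young, singly housed C57BL/6J males at 23 °C. Unreplaced energy is the likely cause, although water and gut contents could make up much of the loss. Other labs see different outcomes, including more than doubled intake, so find out what yours do.

1. Run a pilot with undisturbed controls. Record six-hour intake, corrected for spillage, and final weight four days before, one day before and on the deprivation day. Compare both with individual baseline averages and with controls. This flags a possible confound without identifying its cause. If neither differs, keep free chow.

2. If deprived mice eat more, ration them to the controls' intake or take food from both groups throughout, leaving water. Check weights again, because neither extra nor equal eating excludes a deficit.

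3. If they lose weight, matching intake is insufficient. Try including both fed and fasted undisturbed groups. Fast the latter over the same six hours, shifting the start until the losses match, and record sleep in case hunger keeps them up. Alternatively, offer an extra deprived group palatable or supplemental food, with sleeping controls on that diet, and see whether its weight holds. Neither design has been established as separating sleep from energy balance.

4. Take all tissues as deprivation ends, before catch-up feeding.

Changes that also appear with fasting may be metabolic. Those that don't, or that remain when weight is maintained, are stronger candidates, though handling stress could produce them too. Concentrate your follow-up on that stronger set.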